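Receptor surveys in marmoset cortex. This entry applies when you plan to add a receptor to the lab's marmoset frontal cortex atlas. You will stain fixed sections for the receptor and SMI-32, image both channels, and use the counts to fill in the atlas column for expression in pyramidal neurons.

Enter sparse overlap as pyramidal only with support from both cell shape and a second principal-cell marker. In rhesus areas 46 and 24, SMI-32 also labels dendrites of some large multipolar ErbB4 cells. Whether marmosets or other receptors behave similarly is unsettled, so check.

1. Trace double-labeled dendrites confocally to a pyramidal soma and dominant apical dendrite, because fragments cannot be classified. This is serviceable, though not demonstrably superior to other tests.
2. Pair the receptor with neurogranin on separate sections for independent evidence. Try keeping the receptor stain unchanged, since weaker staining could hide overlap.
3. Repeat the original stain with third-host anti-GAD67, using single-stain and neighboring-cell controls. Read single planes, because positive terminals surround pyramidal somata. Internal signal supports interneuron identity, while its absence confirms nothing.

Why does the rhesus overlap occur? Probably some interneurons carry the neurofilament epitope, but atypical or obliquely cut excitatory cells could also explain it. The steps are the same either way. Exclude GAD67-positive somata from the pyramidal column and enter conflicts as unresolved.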